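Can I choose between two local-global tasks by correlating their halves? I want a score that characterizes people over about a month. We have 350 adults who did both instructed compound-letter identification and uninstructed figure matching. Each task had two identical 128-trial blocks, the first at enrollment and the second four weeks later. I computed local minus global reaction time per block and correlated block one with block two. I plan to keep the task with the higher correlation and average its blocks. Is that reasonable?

Yes, go ahead.

Choosing by agreement between halves goes wrong when both halves come from one sitting. A temporary state can then influence both and pass for a lasting trait. Instructed letter tasks are especially prone to looking strong within a session while retesting at only about 0.3-0.4, so they can outrank a matching task that would hold up better.

Your blocks were four weeks apart. Their correlation is already a retest correlation over the interval you care about, and any change in people's bias has already had its chance to lower it. You can finish the analysis in the ordinary way.

1. Check response quality. For the letters, look at accuracy for each combination of level and congruence. Anything under 0.6 may mean someone was reporting the other level.

2. For each person, task and block, take the median correct local reaction time minus the median correct global reaction time.

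3. Plot block one against block two for each task, make sure a few extreme people are not driving the relationship, and calculate the correlation r.

4. Resample participants with replacement, keeping all of each person's scores together. Recalculate both correlations and their difference a few thousand times, and take the middle 95% as your intervals.

5. Keep the task with the higher correlation. If the difference is too uncertain to call, decide on relevance to your question and testing burden.

6. Report r as the four-week reliability of one block. For the average of both blocks, report 2r/(1+r), provided their variances are similar. That corrected value applies to a score averaged across two visits.

Do not apply a further discount for a month's change, because that would count it twice. In your write-up, say which kind of bias you measured, since instructed and matching scores can be almost unrelated.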